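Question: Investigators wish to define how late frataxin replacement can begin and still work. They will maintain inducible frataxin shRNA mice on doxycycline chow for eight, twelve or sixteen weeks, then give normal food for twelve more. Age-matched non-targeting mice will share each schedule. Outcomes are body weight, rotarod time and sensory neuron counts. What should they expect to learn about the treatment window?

Model answer: The design uses stopping one treatment as a stand-in for starting another. That substitution fails if the treatment being stopped adds to the disease, and healthy controls cannot expose the failure when the added harm requires the disease to be present.

Doxycycline is an inhibitor of mitochondrial translation, so it may aggravate frataxin deficiency. Mice could gain weight and coordination on normal food even at a stage when replacing frataxin alone would achieve little. The investigators may thus see recovery and infer too generous a window. Because this sensitivity is an inference, and laboratories have not found consistent results, they should test for it.

At each starting time, frataxin should be replaced while doxycycline carries on. Mice matched for performance are randomized to an AAV encoding shRNA-resistant frataxin or to empty vector, with withdrawal as a third arm. The dose should be piloted to approach normal tissue levels without overloading the heart. Protein measurements and neuron counts help distinguish poor delivery or overexpression from treatment begun too late. The window supported for replacement comprises the starting times at which the restoring vector outperforms the empty one.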